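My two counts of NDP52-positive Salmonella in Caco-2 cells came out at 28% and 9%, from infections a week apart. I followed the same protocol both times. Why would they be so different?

My best guess is that the bacteria were in a different state. NDP52 marks Salmonella that have damaged their vacuole, which depends largely on SPI-1 expression, and that shifts with growth phase and aeration. Start from a fresh colony, subculture about 1:33 for 3 to 3.5 hours, harvest at the same late-log OD, and plate the inoculum to check the dose.

Next come the cells. Caco-2 change considerably as they become confluent and polarize, so fix the seeding density, days in culture and passage range. Timing also matters, because recruitment peaks around an hour after infection and then falls. A short, synchronized infection of 10 to 15 minutes helps.

The count itself could also be responsible. Extracellular bacteria inflate the denominator, weak staining hides positives, and small samples are noisy, especially when a few heavily infected cells dominate.

I would first recount both sets blind, scoring at least 200 bacteria per coverslip across many cells. If the gap closes, it was scoring or sampling. If it persists, fewer bacteria per cell in the 9% run suggests poorer invasion, while uniformly dim NDP52 suggests staining.

Two runs cannot tell you which figure is typical, so do at least three more, with 30, 60 and 90 minute samples and anti-LPS staining before permeabilization to exclude extracellular bacteria. Always compare treatments with a control from the same day.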